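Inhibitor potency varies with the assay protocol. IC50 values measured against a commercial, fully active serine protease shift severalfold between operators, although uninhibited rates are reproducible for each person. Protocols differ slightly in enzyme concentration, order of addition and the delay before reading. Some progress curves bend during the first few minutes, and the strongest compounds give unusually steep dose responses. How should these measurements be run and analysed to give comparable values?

The likeliest explanation is slow, tight-binding inhibition. Slow binding bends progress curves and makes IC50 depend on timing, while tight binding steepens dose responses and makes IC50 depend on enzyme concentration. Use one shared protocol and report Ki for the strongest compounds.

1. Fix the conditions. Use one active-site-titrated enzyme stock at the lowest concentration giving a reliable rate, often 0.1 to 1 nM with a fluorogenic substrate. Keep substrate at Km, and match buffer, temperature and DMSO (1% or less). Include 0.01% Triton X-100 to limit adsorption and aggregation.

2. Preincubate enzyme and inhibitor for 30 minutes, then start with substrate. Compare 15, 30 and 60 minutes for a few potent compounds, and extend the standard time if IC50 is still falling.

3. Read immediately and continuously, keeping substrate consumption below 10%. Uninhibited controls should be linear. If they bend too, check temperature equilibration, substrate depletion and enzyme stability.

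4. Fit steady-state rates from 10 to 12 inhibitor concentrations. For competitive inhibitors with IC50 well above the enzyme concentration, Ki = IC50/(1 + [S]/Km). Within about tenfold of the enzyme concentration, fit the Morrison equation and apply the same substrate correction to the apparent Ki. An IC50 near half the enzyme concentration is essentially a titration, so report only an upper limit on Ki.

5. For slow compounds, start reactions with enzyme, fit each progress curve for kobs, and plot that against inhibitor concentration. If potency never levels off with preincubation, test for recovery after a 100-fold dilution of the complex. Report kinact/KI for irreversible inhibitors.

The quickest diagnostic is to test one potent compound at two enzyme concentrations fivefold apart, with and without preincubation. A shift with enzyme indicates tight binding, and a shift with time indicates slow binding. If adding detergent removes the inhibition, suspect aggregates.

Finally, put a reference inhibitor from a shared stock on every plate. Operators should agree within about twofold, and if they don't, compare their serial dilution technique.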